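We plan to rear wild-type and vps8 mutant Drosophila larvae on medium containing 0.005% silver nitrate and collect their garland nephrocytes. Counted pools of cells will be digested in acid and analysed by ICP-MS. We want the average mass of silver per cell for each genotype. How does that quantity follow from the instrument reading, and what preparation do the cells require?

Begin with what generates the signal. In a brightfield photograph, an inclusion is visible because it absorbs or scatters light. In formaldehyde-fixed garland cells it can be only yellowish, so photographic comparisons use 10 seconds of DAPI-filtered mercury-lamp light on all samples, silver-free ones included. Normal silver-fed cells then show brown granules.

In this experiment the cells are dissolved, and the instrument counts silver ions by mass. Illumination neither creates nor removes silver atoms. A fully digested deposit therefore gives the same signal whatever colour it was, and the ordinary elemental calculation applies.

Let a pool contain N cells with an average silver mass m. If its digest is made up to volume V, the cells contribute a concentration Nm/V. Reagents and handling add a background B, so the measured concentration is C = Nm/V + B. Rearranging gives:

m = (C − B) × V / N

With C and B in ng/ml and V in ml, m is in ng per cell. Each term sets a practical step.

1. Dissect the cells cleanly and rinse them, since adhering food or gut would add silver from elsewhere.
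2. Count the cells in each pool to obtain N, and prepare independent pools of both genotypes, with silver-free larvae as a biological baseline.
3. Digest completely by a procedure validated for silver. Chloride can precipitate silver, so confirm recovery with a spiked sample.
4. Carry cell-free blanks through the same procedure to obtain B.
5. Make each digest up to a known V and measure C against matrix-matched standards, using an internal standard and correcting for any further dilution.
6. Calculate m for each pool and compare the genotypes across pools.

Colour enters none of these terms. Send the cells for digestion as planned, with no UV step.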